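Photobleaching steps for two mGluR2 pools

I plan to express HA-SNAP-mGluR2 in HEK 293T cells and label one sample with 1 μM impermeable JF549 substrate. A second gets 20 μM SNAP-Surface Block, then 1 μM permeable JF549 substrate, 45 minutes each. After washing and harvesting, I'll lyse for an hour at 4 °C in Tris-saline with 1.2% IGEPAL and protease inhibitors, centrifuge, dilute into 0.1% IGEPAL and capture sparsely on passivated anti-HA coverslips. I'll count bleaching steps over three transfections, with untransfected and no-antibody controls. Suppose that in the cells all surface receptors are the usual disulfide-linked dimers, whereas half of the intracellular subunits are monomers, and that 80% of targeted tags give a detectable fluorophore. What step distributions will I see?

In single-molecule pull-down, each well-separated spot is one captured complex, and each detectable fluorophore gives one bleaching step. Complexes with no detectable dye are invisible, so the distribution is calculated over visible spots only. The impermeable substrate reports surface receptors. In the second sample, the block leaves surface receptors dark and the permeable substrate reports intracellular ones.

The counts reflect the original pools provided that subunits keep their partners after lysis. Could they swap or associate in detergent? Surface dimers are held by a disulfide as well as an extensive noncovalent interface, and your buffer contains no reducing agent, so exchange during an hour at 4 °C should be negligible. Lysis also disperses monomers from crowded membranes into cold, dilute micelles, making new pairing much less favourable than it was in the cell. They are then diluted further and immobilised sparsely. Rearrangement is therefore unlikely to shift the counts appreciably.

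For surface dimers, the probability of two detectable dyes is 0.8 × 0.8 = 0.64, that of one is 2 × 0.8 × 0.2 = 0.32, and that of none is 0.04. Among visible spots, 0.64/0.96, or two thirds, will bleach in two steps.

For the intracellular pool, take 100 subunits, comprising 50 monomers and 25 dimers. The monomers give 40 one-step spots. The dimers give 16 two-step spots, 8 one-step spots and 1 invisible complex. With comparable capture of both forms, that makes 64 visible spots, of which 48 have one step and 16 have two.

You should see **about 33% one-step and 67% two-step spots for the surface sample, and about 75% one-step and 25% two-step spots for the intracellular sample**. Traces with three or more steps should be rare, arising mostly when two complexes land within one diffraction-limited spot.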